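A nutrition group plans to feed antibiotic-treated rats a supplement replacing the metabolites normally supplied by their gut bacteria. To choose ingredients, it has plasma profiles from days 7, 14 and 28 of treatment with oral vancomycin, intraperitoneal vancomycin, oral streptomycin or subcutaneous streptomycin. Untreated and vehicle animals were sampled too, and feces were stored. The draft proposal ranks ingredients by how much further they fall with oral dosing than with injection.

**Question 1. Which ingredients could this ranking wrongly leave out?**

Secondary bile acids are the main risk. The ranking assumes that injected rats retain normal bacterial metabolism, yet repeated intraperitoneal vancomycin lowers these compounds and hippuric acid despite being cleared chiefly by the kidneys. When both arms fall, their difference can be small even though the deficit is large.

**Question 2. What should the group do before choosing?**

First, match each route to its own vehicle and confirm that fasting and collection times were uniform. Use control variance to judge whether the groups are large enough, because cholic acid can vary a thousandfold between normal rats.

Second, measure drug and community composition in feces from injected and oral animals. Stable composition does not guarantee stable metabolism.

Third, compute log10(value / median of concurrent untreated controls). Fit treatment and day as fixed effects with a random animal effect, and obtain every arm's contrast against its vehicle.

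Fourth, cluster the t-values of responsive metabolites using Ward's method. An injected arm that falls among the oral arms and repeatedly loses several secondary bile acids must not be subtracted. Rank candidates by their deficits against vehicle instead.

Finally, review kidney injury markers, because both drugs can be nephrotoxic.

**Question 3. How should the individual markers affect the decision?**

Falling secondary bile acids are reasonable replacement candidates. Hippuric acid is expected to decline with both drugs by either route, but the host performs its glycine conjugation, so a decline alone does not establish a bacterial cause. Rising taurine-conjugated primary bile acids help confirm gut exposure more selectively, although intraperitoneal vancomycin may produce no clear rise.

Subcutaneous streptomycin may look distinct and systemic, but it differs from injected vancomycin in both drug and route. That would not prove subcutaneous dosing spares the gut. Support for these expectations is limited and biliary delivery is unconfirmed, which makes the fecal checks important.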